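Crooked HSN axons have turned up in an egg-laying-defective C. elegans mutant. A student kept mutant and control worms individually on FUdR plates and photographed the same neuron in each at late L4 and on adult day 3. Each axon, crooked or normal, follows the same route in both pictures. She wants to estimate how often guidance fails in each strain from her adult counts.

Crooked adult axons comprise those that grew wrongly, G, and those that deformed afterward, D. Among N scored, the observed fraction is (G + D)/N. Reading this as guidance failure misleads when D is substantial, as in APOE4 worms, whose HSN axons acquire kinks during adulthood.

Here every route was already established at L4, so D is zero and the adult fraction equals G/N. The usual calculation is right. Divide crooked axons by scored axons, compare strains with a chi-squared test, and report the frequency of developmental guidance errors.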